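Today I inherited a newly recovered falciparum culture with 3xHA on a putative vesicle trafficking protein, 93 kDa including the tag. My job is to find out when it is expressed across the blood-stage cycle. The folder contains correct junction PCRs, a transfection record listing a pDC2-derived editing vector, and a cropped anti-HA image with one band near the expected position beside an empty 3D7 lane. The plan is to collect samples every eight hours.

Before booking overnight harvests, I need to know whose band this is. The PCRs establish integration but cannot identify a protein. Does our vector put 3xHA on Cas9? Many pDC2 derivatives do, and expression can continue once the drug is withdrawn. That gives signal around 168 kDa and sometimes around 95 kDa, probably from breakdown. Untransfected 3D7 would be empty either way, so I could spend a week charting Cas9.

If the map shows HA, I'll borrow a line whose only HA protein is that same Cas9, verify its 168 kDa band, and run it beside ours and 3D7 at the same stage. This time I want a long separation and the whole membrane.

A band unique to our line would support expression. One shared with the borrowed line is probably Cas9, although our protein could lie underneath. At 93 kDa overlap is plausible, and would mean retagging or finding a target-specific antibody.

I don't know how often Cas9 lingers, so I'll test our culture by plasmid PCR and anti-Cas9, which may not recognise every fragment. The time course waits until the band is assigned.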